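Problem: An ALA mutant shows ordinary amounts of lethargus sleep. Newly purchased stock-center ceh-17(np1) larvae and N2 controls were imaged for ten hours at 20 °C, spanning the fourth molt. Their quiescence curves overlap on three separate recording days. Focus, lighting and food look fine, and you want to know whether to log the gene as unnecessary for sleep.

Remedy: Check the background first. This stock carries fln-2(ot611), and that or another variant hides reduced quiescence, however many worms you record. Genotype fln-2 in mutants, controls and crossing males. Backcross to verified wild type, retaining np1 and losing ot611, then image all three lines together. Expect the deficit to appear in the outcrossed animals. Also test whether sleep bouts lengthen after longer motion bouts, comparing slopes between genotypes while accounting for repeated bouts per worm. That response is impaired in both mutant backgrounds, even when totals look normal.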